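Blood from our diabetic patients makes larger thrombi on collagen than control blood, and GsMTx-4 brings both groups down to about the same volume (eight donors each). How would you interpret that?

Your result suggests that the extra thrombus growth in diabetes depends on a GsMTx-4-sensitive process, plausibly calcium entry through mechanosensitive channels. Piezo1 is the leading candidate, but the peptide acts through the membrane and isn't specific to it.

The main alternative is a floor effect. If any strong inhibitor leaves only the first layer of platelets on collagen, the groups would converge whatever made them differ. Check whether your treated stacks are nearly monolayers, then run a GsMTx-4 dose range (about 0.5 to 5 µM) alongside a submaximal dose of an unrelated inhibitor such as cangrelor. If the gap survives comparable inhibition of controls with cangrelor, your case is much stronger.

GsMTx-4 can also partly inhibit the ATP-gated channel P2X1, which supports thrombus growth in whole blood. In both groups, block P2X1 with 1 µM NF449 and compare that against NF449 plus GsMTx-4. If the gap survives NF449 but closes with both drugs, P2X1 alone doesn't explain it.

The target could also be red cells, which carry Piezo1 and release ATP under shear. Swapping washed red cells between patient and control platelet-rich plasma at matched haematocrit would test that.

For the existing data, test the group by treatment interaction with donors paired, ideally on log volumes. Give the confidence interval for the remaining gap, since eight per group can't readily establish equivalence, and check platelet count, haematocrit and medication for imbalance.

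For now, I'd write that "GsMTx-4 attenuated the excess thrombus formation in diabetic blood". Claiming greater channel activity needs direct evidence, such as larger shear-evoked or Yoda1-evoked calcium responses in patients' washed platelets.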